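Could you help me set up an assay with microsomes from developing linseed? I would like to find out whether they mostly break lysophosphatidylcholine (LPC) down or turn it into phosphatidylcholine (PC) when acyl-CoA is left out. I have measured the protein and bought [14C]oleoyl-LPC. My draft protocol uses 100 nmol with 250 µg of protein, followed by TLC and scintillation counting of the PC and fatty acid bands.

The counts in those bands arise when your tracer joins the membranes' own LPC and two reactions compete for the mixture. Flooding that pool can tip the outcome from PC towards free fatty acid. Your dose is 400 nmol/mg, nearly thirty times the safflower pool of about 14 nmol/mg.

Linseed may differ, so begin by separating an extract by TLC and measuring LPC as methyl esters by gas chromatography with an internal standard. Call the amount per tube E, and replace your 100 nmol with a dose, A, at or just under E. Sample over 15 minutes at 30 °C. Since the tipping point is unknown and poorly documented, compare 0.5, 1, 2 and 5 times E.

Collect diacylglycerol too, as it probably derives from freshly made PC. Add its counts to PC to obtain T, then divide T by T plus the fatty acid counts for the transacylated fraction.

For nanomoles of PC, use T/(2S), where S is the stock specific activity multiplied by A/(A + E). This assumes both sources of LPC react alike.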